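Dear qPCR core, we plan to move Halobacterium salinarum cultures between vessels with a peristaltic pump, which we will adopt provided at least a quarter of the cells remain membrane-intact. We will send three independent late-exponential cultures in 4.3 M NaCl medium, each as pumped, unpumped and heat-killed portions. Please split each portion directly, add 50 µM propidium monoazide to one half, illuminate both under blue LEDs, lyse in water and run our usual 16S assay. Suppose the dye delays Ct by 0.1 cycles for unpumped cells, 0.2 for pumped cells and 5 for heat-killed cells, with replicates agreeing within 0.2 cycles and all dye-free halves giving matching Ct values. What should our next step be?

The decision turns on whether a quarter of the cells stay intact, so I first want to know what failure would look like. If the dye silenced all exposed DNA, 25 percent intact would delay Ct by two cycles. The pumped cells show 0.2 against 0.1 for unpumped cells, which suggests roughly 93 percent intact relative to the control, a difference within replicate scatter.

My main worry is the brine. Propidium is a cation, and 4.3 M NaCl could weaken its binding to DNA enough to make damaged cells look intact. However, the heat-killed portions were treated in the same medium and shifted five cycles, meaning about 97 percent of their signal was suppressed. That argues against both salt interference and pigment shading being serious here. Allowing for the residual signal only moves the failure line to about 1.9 cycles.

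Could pumping have burst cells whose DNA then vanished from the comparison? That would matter if the samples were pelleted or washed, but they are split directly, so released DNA remains in both halves. Matching dye-free values also argue against substantial loss in the tubing. Water lysis follows illumination, when the dye should be spent, and the tiny unpumped shift shows little interference at that step.

Heat and shear do damage cells differently, but DNA spilled by shear should be at least as accessible as DNA in heated cells. Briefly opened membranes might reseal, and intact cells might not all divide, yet the stated criterion is membrane integrity. As for noise, adding a full 0.2 cycles to the pumped delay still leaves about three quarters intact.

I would therefore adopt the pump, keeping the speed, tubing and number of passes the same as in the test. I am very confident that these results would clear the one-quarter requirement, though less sure of the exact percentage, and I see no need for another assay first.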